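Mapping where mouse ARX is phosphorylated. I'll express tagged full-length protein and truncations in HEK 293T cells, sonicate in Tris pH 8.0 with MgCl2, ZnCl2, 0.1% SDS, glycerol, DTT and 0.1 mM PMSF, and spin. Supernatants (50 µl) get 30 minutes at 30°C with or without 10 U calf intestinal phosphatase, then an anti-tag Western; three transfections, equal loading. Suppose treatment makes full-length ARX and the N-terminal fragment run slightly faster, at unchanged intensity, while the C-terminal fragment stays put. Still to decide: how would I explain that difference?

Phosphate groups often slow a protein on SDS gels, so a small downward shift is what I would expect from removing them. The buffer suits calf intestinal phosphatase, with its mildly alkaline pH, magnesium and zinc.

Could proteolysis produce the shift instead, given that this is crude lysate with only a little PMSF? The untreated samples contain the same cellular proteases and spend the same 30 minutes at 30°C, so those would not explain a difference between lanes. The protease would have to come with the phosphatase. A trace contaminant would then need to trim nearly every molecule of two constructs by a small amount, preserve the tag, and leave the third construct alone. Proteolysis would more usually weaken the band or generate smaller products. A clean shift at unchanged intensity across three transfections makes that explanation unlikely.

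The fragments then locate the effect. The N-terminal fragment behaves like the full-length protein, so it contains sites sufficient to produce a shift. The stationary C-terminal fragment is less informative, because some phosphates do not alter mobility, and a truncation can lose a kinase docking site.

I would explain the difference as phosphorylation of ARX in its N-terminal region in HEK 293T cells, with the phosphatase removing the phosphates that slow its migration. The C-terminal fragment has no phosphorylation detectable by this assay, so the N-terminal region is where I would start mapping individual residues.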